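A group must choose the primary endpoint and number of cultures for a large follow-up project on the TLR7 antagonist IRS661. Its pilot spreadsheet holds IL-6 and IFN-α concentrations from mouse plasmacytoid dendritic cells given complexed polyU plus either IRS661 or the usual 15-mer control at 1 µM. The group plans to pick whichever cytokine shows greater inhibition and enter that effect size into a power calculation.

**1. Why might this plan select the wrong endpoint and too few cultures?**

At this dose, the 15-mer can elicit both cytokines alone and enhance polyU-driven IL-6 while barely altering agonist-driven IFN-α. IL-6 inhibition would then be selectively overstated. Required sample size scales roughly with the inverse square of the effect, so the project could be badly underpowered.

**2. What should the group run first?**

It should repeat the pilot with an equimolar IRS661 scramble matched in length, composition and backbone, lacking the 5′ inhibitory motif, CpGs and guanine runs. Vehicle, scramble and antagonist each need testing with medium, transfection reagent and complexed polyU. For both cytokines, the scramble must neither raise the baseline nor shift the stimulated response. Because evidence against the 15-mer is limited, including it too provides a useful check.

**3. Which effect belongs in the power calculation?**

The group should use 1 − (antagonist response / vehicle response), after subtracting unstimulated vehicle from both, with its variability across cultures. The scramble-referenced estimate should agree before any endpoint is chosen.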